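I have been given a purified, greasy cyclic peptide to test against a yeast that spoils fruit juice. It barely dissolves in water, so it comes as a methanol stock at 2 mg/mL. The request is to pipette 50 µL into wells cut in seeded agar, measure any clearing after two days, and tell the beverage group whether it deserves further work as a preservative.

Undiluted stock would put 100 µg in each well. That sounds like the best chance of seeing something, but I couldn't interpret a blank. With hydrophobic peptides, clearing can shrink and disappear as loading rises, so I could reject a compound that works at a small fraction of that amount. The little evidence for this is bacterial, and only a dilution series will tell me whether it applies to my yeast.

I'll prepare 2, 1, 0.1, 0.01 and 0.001 mg/mL and load 50 µL of each, plus a methanol control. All the wells need generous spacing, because a middle one may clear the most agar.

Wherever the widest zone appears, I'll follow up with twofold steps in both directions, paying particular attention to any gap between an active well and a stronger, blank one. I'll also repeat those blanks beside an active dilution from the same tube.

The beverage group will get a plot of every loading, with the lowest active, best and highest active amounts marked. Performance in juice will need its own test.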